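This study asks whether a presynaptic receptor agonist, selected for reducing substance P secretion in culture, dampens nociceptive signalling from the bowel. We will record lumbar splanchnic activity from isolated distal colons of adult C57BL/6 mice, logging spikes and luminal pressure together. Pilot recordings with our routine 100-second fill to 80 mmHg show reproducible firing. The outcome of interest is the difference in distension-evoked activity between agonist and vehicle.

The primary endpoint will come from a slow ramp to 120 mmHg. The routine fill lacks a detectable substance P component and could conceal an effective agonist, whereas prolonged, strong distension recruits a component worth about a third of the response.

All baths will contain atropine and nifedipine at 10 µM each. Infusion will run at 1 mL/h, adjusted in pilots to give a test lasting about 10 minutes and then fixed. After two stable 0-40 mmHg references, each colon will receive agonist, vehicle or 10 µM aprepitant before and throughout a single 0-120 mmHg ramp.

We will compute 100 × (firing − resting firing) / (peak increase during the second reference) and compare areas under the pressure-response curves, checking that compliance is unchanged. Because the method has little validation, a null result will count only if the NK1 antagonist aprepitant reduces firing.

Brief ramps will be tested separately. Inhibition confined to the slow ramp will support a peptide mechanism, while inhibition of both will suggest altered transduction or excitability. Conclusions will acknowledge the supraphysiological pressure.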